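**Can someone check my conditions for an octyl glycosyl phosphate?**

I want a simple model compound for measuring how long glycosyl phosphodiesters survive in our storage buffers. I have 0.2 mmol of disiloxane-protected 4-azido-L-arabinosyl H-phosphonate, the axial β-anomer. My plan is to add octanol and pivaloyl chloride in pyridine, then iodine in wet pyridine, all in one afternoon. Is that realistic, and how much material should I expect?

**Best answer**

Use 2,6-lutidine as your solvent, and allow more than an afternoon. With exactly this sugar and alcohol, the pyridine procedure can give a major by-product in which pyridine sits on the anomeric carbon. You still get diester, but part of your sugar becomes an N-glycosyl pyridinium salt. The two methyl groups flanking lutidine's nitrogen make it far less nucleophilic.

Remember to change the iodine solution too. It is unclear whether the salt arises during coupling or oxidation, so keep pyridine out of both.

At your scale, do the following.

1. Take up the H-phosphonate in 4.8 mL of dry lutidine with 0.8 mmol of octanol (4 equivalents).
2. Add 0.9 mmol of pivaloyl chloride (4.5 equivalents).
3. Leave the mixture stirring at room temperature and check it by ³¹P NMR. It generally needs about a day, and occasionally a second.
4. Once coupling is finished, cool to 0 °C and add 0.3 mmol of iodine (1.5 equivalents) in 50:1 lutidine/water.
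5. After an hour at that temperature, work up and purify.

A typical return is 30–40%, so you should have around 60–80 µmol of protected diester before any deprotection losses.

That is a workable yield, though it isn't an established improvement on pyridine. If you want to find out for your own material, divide one batch, carry each half through both stages in its own base, and let each reach completion. Compare the amounts of diester by quantitative ³¹P NMR against an internal standard before you extract. Don't score the comparison by the adduct's disappearance, since a flask without pyridine cannot make it anyway. To see the adduct in the pyridine half, use proton NMR or mass spectrometry, as its cation lacks phosphorus.

For your buffer series, set up in lutidine early in the week and design the measurements around the lower end of that yield range.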